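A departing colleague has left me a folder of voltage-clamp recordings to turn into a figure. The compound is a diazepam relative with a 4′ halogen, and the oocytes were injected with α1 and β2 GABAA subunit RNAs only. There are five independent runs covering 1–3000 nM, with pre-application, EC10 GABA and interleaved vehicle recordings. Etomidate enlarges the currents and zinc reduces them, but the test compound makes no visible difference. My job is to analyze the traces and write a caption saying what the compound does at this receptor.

The halogen makes me pause over what a flat line can mean. Such compounds may enhance current through the classical benzodiazepine site while reducing it through another, so that the two effects roughly cancel. Where that is possible, I need a second full curve in 3 µM flumazenil, normalized to GABA plus flumazenil, to see whether it drops below 1.

Is it possible here? The injection record lists only α1 and β2. The classical site needs a γ subunit beside the α, so these receptors do not have one. Inhibition would have no classical-site potentiation to hide behind. In fact, this is the sort of receptor I would choose to see such inhibition directly. I have no reason to add flumazenil recordings.

I will calculate I(GABA + compound) / I(GABA), correct it against the time-matched vehicle traces, and plot means with confidence intervals. Etomidate and zinc show that the assay responds in both directions. My caption will say that the compound produced no detectable modulation of α1β2 receptors at 1–3000 nM with EC10 GABA.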